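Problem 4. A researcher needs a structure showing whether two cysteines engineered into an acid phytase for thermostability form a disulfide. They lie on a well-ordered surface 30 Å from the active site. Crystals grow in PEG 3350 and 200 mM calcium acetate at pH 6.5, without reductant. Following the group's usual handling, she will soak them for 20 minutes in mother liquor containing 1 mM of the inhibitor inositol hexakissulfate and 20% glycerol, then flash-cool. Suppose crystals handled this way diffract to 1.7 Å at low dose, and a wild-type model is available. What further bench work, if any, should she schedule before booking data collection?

The structure has to establish whether two sulfur atoms are bonded, so extra work is justified only if something threatens that observation. Bonded sulfurs lie about 2.05 Å apart, whereas nonbonded ones are generally more than 3 Å apart. At 1.7 Å resolution on a well-ordered surface, these cases are readily distinguished. The wild-type model should solve the phases by molecular replacement, and because it lacks the engineered cysteines, it cannot bias the map towards a bond.

The soak looks more suspicious. Inositol hexakissulfate is highly charged, and calcium is present in 200-fold excess, so ion pairing or precipitation could lower the free inhibitor concentration and leave the active site partly empty. That would matter in a study of inhibitor binding. Here, however, the cysteines are 30 Å away, and active-site occupancy is very unlikely to make or break a covalent bond between them. Lattice damage from the soak and inadequate cryoprotection are also answered, since the stated resolution applies to crystals that have undergone this very treatment.

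Chemical reduction is the next candidate, but neither the mother liquor nor the soak contains a reductant. Although thiols oxidise more slowly at pH 6.5 than in alkali, a suitably positioned pair has had the whole period of crystal growth to react in air. Finding free thiols would therefore be a meaningful result about the design.

Finally, X-rays can cleave disulfides before overall diffraction fades, which is the most credible route to a false negative. Yet these crystals reach 1.7 Å at low dose, where any cleavage should be partial and leave the bonded conformation recognisable. A thiol assay or mass spectrum would describe the protein in solution, but the stated requirement is a structure.

She should therefore schedule no further bench work, and book the low-dose collection with the usual handling. It is very likely that the resulting map will settle whether the disulfide forms, with or without inhibitor in the active site.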